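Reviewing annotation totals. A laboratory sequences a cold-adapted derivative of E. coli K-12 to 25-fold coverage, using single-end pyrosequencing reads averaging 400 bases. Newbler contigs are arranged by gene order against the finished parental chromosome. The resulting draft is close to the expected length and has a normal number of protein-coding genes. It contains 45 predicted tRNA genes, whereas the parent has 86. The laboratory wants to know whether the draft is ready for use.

A count of 45 is normal for such a draft. This pipeline recovers only about half of the K-12 tRNA genes, so compare the result with 46, using 39–53 as a provisional window. These figures rest on one strain background and pipeline, and should be checked against the median of trusted assemblies processed identically.

The shortfall comes from where the genes lie. Repeats longer than a read interrupt assembly, and short fragments may then be discarded during ordering. Tandem tRNA arrays at these breaks usually disappear entirely, as do most tRNAs within rRNA operons. Subtracting only duplicate copies from 86 therefore still sets the target too high. Because these loci occupy little of the chromosome, genome length and coding gene totals barely change.

To confirm the explanation, align the draft to the parent and locate the absent genes. Those at repeat breaks are almost certainly still in the cells, while isolated genes missing from unique sequence deserve follow-up. Deeper sequencing with the same reads will not restore the count. Judge depth by contig number instead.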